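Serum for cell culture is commonly warmed to 56 °C, and today I read what that can cost. Less of the signalling protein Wnt3a ends up bound to its serum carrier, afamin, probably because the carrier is damaged. Wnt3a itself persists in large assemblies.

Then I read about yeast membranes, whose proton pump loses activity during frozen storage despite added glycerol. Other enzymes still register in the assay, so the preparation can seem serviceable even when little pump activity remains.

My note on both is that habitual heating or cooling selects for the toughest ingredients.

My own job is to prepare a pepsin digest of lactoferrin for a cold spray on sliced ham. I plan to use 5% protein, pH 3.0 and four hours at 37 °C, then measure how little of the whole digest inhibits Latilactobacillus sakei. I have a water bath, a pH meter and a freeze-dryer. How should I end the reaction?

By habit I'd use 80 °C for 15 minutes, which would mean judging a mixture by whatever withstands the bath. Its vulnerable fragments would be my afamin or proton pump, and any hardy peptides would supply a reassuring residue of activity. I'd overestimate the dose, and might drop the spray altogether.

For this digest, heating can cost about twentyfold in antibacterial potency relative to a pH stop, though the evidence is narrow and the mechanism unproven. I can't rely on lactoferricin's heat stability, since that peptide may contribute little to the crude mixture.

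I'll stir in 1 M NaOH gradually until the meter stays at 8.0, which inactivates pepsin. Then I'll freeze-dry everything and test it alongside undigested lactoferrin and an enzyme blank containing the same salt.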